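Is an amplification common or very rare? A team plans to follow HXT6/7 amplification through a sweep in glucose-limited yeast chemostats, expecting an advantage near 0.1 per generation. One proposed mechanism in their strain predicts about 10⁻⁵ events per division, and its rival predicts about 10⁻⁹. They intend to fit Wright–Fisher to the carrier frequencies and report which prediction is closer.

Use the Wright–Fisher fit as planned.

The fault to consider with fast sweeps in continuous culture is an inflated formation rate. On simulated chemostat data with s around 0.1, Wright–Fisher finds the selection coefficient but returns a rate three to five times the real one, and its credible region misses. That calls for an explicit chemostat model when the rate itself is the result, or when the hypotheses lie only a few-fold apart.

These hypotheses lie ten-thousandfold apart. A true rate of 10⁻⁹ inflated fivefold becomes 5 × 10⁻⁹, still twenty times below the logarithmic midpoint of 10⁻⁷. A true rate of 10⁻⁵ would only move further above that midpoint. Either way, the verdict is unchanged.

1. Convert sampling times to generations by dividing by ln(2)/D, where D is the dilution rate.
2. Set up Wright–Fisher with the ancestor, amplification carriers and other beneficial mutants, using an effective population size appropriate to the vessel.
3. Choose a log-uniform prior on the rate that extends past both predictions, such as 10⁻¹¹ to 10⁻³, so that neither is favoured. Let s vary as well.
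4. Fit each vessel's carrier frequencies, allowing for sampling noise.
5. Simulate from the fitted parameters and confirm that the curves follow the rise of the carriers. This catches failed fits and mistakes in the time units.
6. See which side of 10⁻⁷ holds the bulk of the posterior. A low rate may have a broad posterior, which is fine if it stays clear of that line.
7. Write up the result as a choice between the two orders of magnitude, together with the estimate of s.

Keep the existing model, and choose the frequent mechanism if the posterior sits well above 10⁻⁷ or the rare one if it sits well below.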